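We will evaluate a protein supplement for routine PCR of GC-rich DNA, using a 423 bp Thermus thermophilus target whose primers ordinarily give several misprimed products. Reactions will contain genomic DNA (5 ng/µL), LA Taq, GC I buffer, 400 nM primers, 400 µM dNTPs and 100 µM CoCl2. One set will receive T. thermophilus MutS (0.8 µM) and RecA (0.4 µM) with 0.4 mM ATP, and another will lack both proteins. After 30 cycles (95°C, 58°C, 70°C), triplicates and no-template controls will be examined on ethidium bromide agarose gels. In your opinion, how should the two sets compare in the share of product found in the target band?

The reactions with MutS and RecA should have a clearly larger share of their product in the 423 bp band, with fewer or fainter misprimed bands than the reactions lacking them.

Both proteins come from a thermophile and act against mispriming in complementary ways. RecA uses ATP to promote pairing of primers with their matching sequence, while MutS binds mismatched primer–template pairs and hinders their extension.

ATP can also convert mismatch-bound MutS into a sliding clamp, which raises the question of whether it would abandon those primers. To erase the benefit, it would have to leave them unguarded most of the time. However, MutS hydrolyses ATP and rebinds, and at 0.8 µM it vastly outnumbers the misprimed sites in the early cycles, when unwanted products become established. Even partial inhibition compounds over successive cycles, and RecA needs the ATP for its own contribution, so I would keep it as planned.

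The comparison is sound. Target intensity divided by total product intensity should be higher across the supplemented triplicates, even if their total yield is somewhat lower.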